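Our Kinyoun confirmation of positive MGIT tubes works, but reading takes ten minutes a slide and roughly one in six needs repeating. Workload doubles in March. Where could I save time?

My best bet is that cells are washing off, since a positive MGIT should usually show bacilli within a minute or two. Heat fixes broth poorly, so add UV-C afterwards. It makes the albumin already in supplemented MGIT hold the cells, probably by cross-linking it.

Let the clumps settle, take a drop or two from the bottom, and spread within a marked 1 cm circle. Dry completely in the cabinet and heat-fix at 65°C for 2 hours. Expose uncovered, smear side up, for 10 minutes in a crosslinker (about 3.5 mW/cm²) or at least 4 hours under the closed cabinet's germicidal lamp. Still treat slides as infectious, and rinse gently. Coated slides are another option. Scan for red clumps and cords at low power, starting at the edge, then confirm under oil.

Check why your last twenty repeats failed. If material was present but pale, try fresh, filtered carbol fuchsin or hot ZN. If smears stay sparse, concentrate an aliquot at 3,000 g for 15 minutes in sealed buckets.

If reading is still slow, auramine is the biggest remaining saving, because you can screen at 200 to 400 times magnification. It needs a fluorescence microscope and verification, with Kinyoun kept for doubtful results. An automated stainer would do little for reading time.

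Before March, run old and new preparations side by side on about thirty tubes, recording times and repeats. Lamps vary and UV can weaken acid-fastness, so choose the shortest exposure that retains plenty of well-stained bacilli. Expect a redder background, and include uninoculated medium as a control. Make a spare smear from each tube, so restaining won't mean reopening it.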